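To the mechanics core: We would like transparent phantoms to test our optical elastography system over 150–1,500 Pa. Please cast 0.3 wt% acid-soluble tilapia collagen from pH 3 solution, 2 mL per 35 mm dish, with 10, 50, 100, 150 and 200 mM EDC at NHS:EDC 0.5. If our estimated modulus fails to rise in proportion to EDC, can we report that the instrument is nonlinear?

Thank you for the request. Your reference values would come entirely from how much reagent went in. A test like that measures the response of the standards and the response of the instrument together, so curvature in either looks the same.

Here the standards are already expected to curve. At a ratio of 0.5, this collagen's stiffness is not linear in EDC, and the reason isn't known. An accurate instrument would report that irregularity, and you might then write a correction that introduces an error.

We suggest lowering NHS:EDC to 0.1 and using 22, 37, 53, 77 and 100 mM EDC, with constant salt and no neutralizing buffer. These should give approximately 145, 490, 825, 1,160 and 1,490 Pa, the middle three being interpolated. We would drop your extremes, because at this ratio 10 mM makes no stable gel, while 150 and 200 mM both sit near 1,650 Pa. Even inside the useful range the slope eases, so we will measure companion gels by parallel-plate rheometry at your imaging temperature. Judge the instrument's linearity against those moduli.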